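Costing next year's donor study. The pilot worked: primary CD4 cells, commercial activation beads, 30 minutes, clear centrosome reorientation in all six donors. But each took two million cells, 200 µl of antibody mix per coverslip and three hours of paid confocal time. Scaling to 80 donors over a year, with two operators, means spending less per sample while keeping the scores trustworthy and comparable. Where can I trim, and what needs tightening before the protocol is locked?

I'd move to glass-bottom 96-well plates and automated imaging, since confocal time is probably your biggest cost. Keep the bead ratio and 30 minute stimulation, provided they pass the uptake check below.

There are three good places to trim:

- Use 50,000 to 100,000 cells per well. Duplicate wells with activating and control beads need at most 400,000 per donor.
- Stain in 40 to 50 µl and titrate the antibodies. Four wells use nearly as much as one coverslip, so consider 384-well plates if antibody cost matters more than easy handling.
- Collect widefield stacks at preset positions, aiming for 20 to 30 minutes per donor. If widefield scores poorly, automate the confocal or use a spinning disk. About 150 to 200 conjugates per condition gives a sampling error of three to four percentage points, and subsampling your pilot data will show whether fewer would do.

Before locking the protocol, tighten whatever could bias scores or drift over a year:

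- Standardize time from blood draw to freezing, CD4 isolation and post-thaw rest. If the pilot used fresh cells, confirm that frozen ones respond similarly.
- Check bead uptake in a few donors. Primary CD4 cells can engulf beads within 30 minutes, which may mimic polarization. Add fluorescent secondary against the bead antibody after fixing but before permeabilizing, so enclosed beads stay unlabeled. If many are enclosed or deeply wrapped, switch to antibody-coated glass and score centrosome height.
- Reserve single lots of beads, antibodies and serum, and synchronize contact with a brief spin.
- Run eight to ten donors per batch, balancing study groups across operators, dates and plate positions.
- Include an aliquot from one large reference donor freeze on every plate, with preset limits for its response, sample viability and conjugate counts.
- Fix the imaging settings and score blind with one script, accepting only cells with one bead, confirmed as external. Save continuous distances as well as percent polarized, and analyze by donor.

Have both operators run the new format on the same three or four donors, alongside the pilot method and on two separate days. That shows whether technical variation is small relative to the effect you're seeking, and gives you real timings for the budget. Add about 15% for repeats, and bank a spare vial from everyone.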